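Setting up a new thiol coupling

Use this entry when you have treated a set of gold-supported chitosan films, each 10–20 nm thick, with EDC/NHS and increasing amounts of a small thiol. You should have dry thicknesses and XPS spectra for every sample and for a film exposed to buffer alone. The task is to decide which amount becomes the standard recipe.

1. Check the coating before ranking sulfur. Excess thiol probably replaces chitosan on gold, so high sulfur can signal damage.
2. Discard conditions that leave films thinner than the buffer control. Increased Au 4f supports detachment, although the mechanism remains unproven.
3. Also discard those showing gold-bound sulfur at 162 eV. Its absence clears nothing, because thickness and gold change first.
4. Among intact films, adopt the lowest concentration where total sulfur times its 164 eV area fraction plateaus. More reagent adds risk without adding loading.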